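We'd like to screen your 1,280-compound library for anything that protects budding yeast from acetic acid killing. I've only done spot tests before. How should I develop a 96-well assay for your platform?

I'd use a short acid challenge followed by regrowth in fresh medium, which measures survival with a simple OD600 readout.

1. Grow cells to early log phase and dispense at about OD600 0.2 in 100 µL of medium adjusted to pH 3.0. Keep pH consistent, because the undissociated acid drives killing.

2. Titrate roughly 40 to 200 mM acetic acid for 200 minutes at 30°C. Choose a dose leaving 5 to 10% survival, checked by colony counts.

3. Mix, dilute about 1:50 into YPD and record growth for 24 to 48 hours. Time to a threshold OD estimates survivors when calibrated against dilutions of untreated cells.

4. Run whole plates of challenged and unchallenged controls on separate days, aiming for Z′ above 0.5 and checking for edge effects. Try cycloheximide as a protection control, though carryover can slow regrowth.

5. Screen in duplicate at 10 to 20 µM with an hour of pretreatment and matched DMSO at 1% or less. At 80 compounds per plate, each replicate takes 16 plates. Confirm stock concentration, layout and reader availability with us first.

6. Retest hits by dose response and colony counts, checking that they don't simply raise the pH.

If reader time is limiting, pin the challenged cells onto YPD agar instead. It is less quantitative, but builds directly on your spot tests.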